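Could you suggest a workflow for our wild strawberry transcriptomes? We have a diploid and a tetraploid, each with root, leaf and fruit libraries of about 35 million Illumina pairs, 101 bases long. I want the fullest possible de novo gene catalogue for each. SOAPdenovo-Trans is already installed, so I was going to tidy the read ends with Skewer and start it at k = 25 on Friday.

Change the trimming before Friday. With SOAPdenovo-Trans at k = 25, a gentle tidy keeps almost every read but can cost about half the conserved genes you could have recovered. Residual errors or adapters probably disrupt its graph, though that is unproven.

1. Decide on the assembler first. Trinity or Trans-ABySS is the safer default, and for those your light trim usually gives slightly better completeness.

2. Run Rcorrector on the raw reads. It helps SOAPdenovo-Trans especially, but you still need to trim. Save the originals for variant analysis, since correction may erase real differences between the tetraploid's gene copies.

3. If you stay with SOAPdenovo-Trans, run Trimmomatic in paired mode, clipping your kit's adapters and then applying SLIDINGWINDOW:4:15 MINLEN:30. Nearly a quarter of the reads may go. That is no reason to relax the settings.

4. Assemble those reads at k = 21 and with multiple k-mers as well as at 25, and run Trinity alongside. Either alternative can match or beat Trinity's completeness, although multiple k-mers may sacrifice contiguity and accuracy.

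5. Use all three tissues for each species. Try both pooling the reads and assembling separately before merging and clustering. Pooling can lose genes and merging can add redundancy, so compare complete and duplicated BUSCO genes.

6. Confirm the trimming by giving your chosen assembler the same libraries cleaned lightly and strictly. Score BUSCO recovery, complete open reading frames and reads mapping back. If all three are poor, particularly with elevated GC, look for adapters and trim harder before ordering more sequencing.

That last comparison is worth the time, because support for Q15 is narrow and it may not be your optimum.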